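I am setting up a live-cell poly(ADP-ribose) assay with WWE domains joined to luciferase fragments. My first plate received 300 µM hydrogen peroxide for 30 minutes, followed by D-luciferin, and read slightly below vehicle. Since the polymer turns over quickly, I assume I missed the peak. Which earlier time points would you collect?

Keep the 30 minutes and reduce the peroxide. These sensors gain signal between about 12.5 and 50 µM, whereas larger doses suppress light even while the polymer persists. Your low reading therefore does not establish decay.

Tomorrow's plate should contain the sensor line and a matched nonbinding control, with R163A in the WWE domain of the N-terminal fragment. Seed 5,000–20,000 cells per well today, about eight wells per condition. Dilute peroxide in twofold steps from 200 down to roughly 3 µM, and include vehicle. The full series is worthwhile because the ceiling is known from only one cell line. After treatment, switch to medium containing 150 µg/mL D-luciferin and measure after four minutes.

Express each treated mean as a multiple of that line's vehicle mean. An increase confined to the sensor indicates poly(ADP-ribose), while a decrease in both reveals interference with the readout. Adopt a dose on the ascending limb. Finally, make sure that inhibiting PARP lowers the response and that inhibiting the degrading enzyme PARG raises it.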